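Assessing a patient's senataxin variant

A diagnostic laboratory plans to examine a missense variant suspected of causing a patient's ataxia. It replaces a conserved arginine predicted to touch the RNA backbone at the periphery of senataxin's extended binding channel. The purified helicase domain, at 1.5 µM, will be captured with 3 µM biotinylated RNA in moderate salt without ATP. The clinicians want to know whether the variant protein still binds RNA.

Run the variant beside wild type under identical conditions, with an RNA-free bead sample for each protein. Divide each eluted band by its input, allowing for the fractions loaded, and compare these recoveries.

It is tempting to expect an empty lane from a harmful variant. However, R843C disturbs UPF1 function markedly in cells, while the isolated helicase domain carrying it can be recovered nearly as well as wild type at micromolar concentrations. If that tolerance comes from the channel's many remaining contacts, senataxin could well share it, and a substantial band is the sensible opening prediction. Even the UPF1 result is not uniform across laboratories, which makes the local comparison essential.

Recovery at the RNA-free level, alongside good wild-type recovery, supports a report of no detectable binding in this assay. Similar recoveries above background support largely retained binding, but establish neither normal affinity nor a benign variant. Any two proteins will approach saturation when RNA is in excess and far above their dissociation constants. For matching bands, report "binds RNA under the conditions tested" and order a gel-shift titration to determine Kd for both proteins.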